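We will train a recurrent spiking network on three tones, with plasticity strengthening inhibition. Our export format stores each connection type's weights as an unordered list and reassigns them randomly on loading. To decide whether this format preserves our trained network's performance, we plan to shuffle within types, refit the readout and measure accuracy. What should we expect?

Shuffling can break more than its target, which normally muddies the interpretation. Likewise, mutating a bacterial small RNA can sever two contacts with its messenger when the experimenter meant to test one.

In your network, reassignment erases the learned pattern and can also deprive strongly driven neurons of inhibition, probably destabilising firing. Expect accuracy to drop, possibly below its untrained level. That would mislead anyone asking whether the gain required learned connectivity, because a random network at the same balance might do nearly as well.

You, however, are asking whether these weights survive this format. The loader performs the very shuffle you propose, so damage by either route belongs in your answer. Run the test as planned over several permutations, and reject the format if accuracy falls below what you need.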